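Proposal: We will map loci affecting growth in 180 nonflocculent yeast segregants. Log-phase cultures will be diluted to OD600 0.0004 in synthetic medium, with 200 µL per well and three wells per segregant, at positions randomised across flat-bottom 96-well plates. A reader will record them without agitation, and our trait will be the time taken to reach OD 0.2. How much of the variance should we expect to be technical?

Review: Reviewers often raise edge effects, but randomised positions keep those from being systematically tied to genotype.

My reservation is that the trait comes from a local measurement of a sparse, unmixed population. When offspring remain beside their parents, the chance pattern of the founders is preserved as they grow. A probe covering a fraction of the area then gives different answers for populations of the same size.

Here the probe is the reader's beam, and the pattern is a scatter of yeast microcolonies. Wells will cross the threshold earlier or later according to where those colonies sit, and on optical grounds the open spaces should delay crossing overall. Expect more technical variance than founder counts predict, although its size can't be stated in advance. Heritability would look lower than it need be, and weak loci could be missed, inviting the conclusion that genotype matters little.

The proposal should specify conditions that give an uninterrupted lawn, since replicate agreement in unshaken wells depends on it. I recommend retaining 200 µL and raising the inoculum to about OD600 0.01, determined in a conventional spectrophotometer. Add a preliminary plate with both parents at several densities, in quadruplicate at least, and inspect the bottoms after roughly 24 hours. Select the lowest density that yields uniform lawns and coincident curves, and use the variance measured there in the mapping power calculation.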